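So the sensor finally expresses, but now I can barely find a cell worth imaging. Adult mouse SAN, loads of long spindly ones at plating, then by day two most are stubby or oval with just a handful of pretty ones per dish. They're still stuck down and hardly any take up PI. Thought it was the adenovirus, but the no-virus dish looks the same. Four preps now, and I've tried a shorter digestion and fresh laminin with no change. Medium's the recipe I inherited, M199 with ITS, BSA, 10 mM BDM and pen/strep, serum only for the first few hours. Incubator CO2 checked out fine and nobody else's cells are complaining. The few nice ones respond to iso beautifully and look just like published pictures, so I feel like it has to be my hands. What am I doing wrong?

My best bet is the medium rather than your hands. Cells that plate well, stay attached and exclude PI are remodelling in culture. BDM stops contraction, but mouse SAN cells can still shorten and round up in it by day two, much as they do without it. A few stay pretty, and published pictures tend to show the best cells. Try replacing it with 20 µM (S)-nitro-blebbistatin, a more selective myosin inhibitor, from plating onwards. It tends to preserve both length and spindle shape for about 40 hours.

Results vary between labs, so split one prep between your current medium and the new one, matching the DMSO. Photograph the same randomly chosen fields at plating, 24 and 40 to 48 hours. Measure length and count the fraction of all cells, including round ones, that stay spindly.

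Add the stock to warm medium and keep dishes dark. Wash the drug out before imaging and confirm that beating and the iso response return. Ordinary (-)-blebbistatin at about 6.5 µM is the fallback, but it loses a few more spindles, fluoresces and is phototoxic under blue light.

The next suspect is serum, which encourages remodelling, although your exposure is brief. If you can spare a dish, plate it serum-free. Leave the digestion and laminin alone.

If neither helps, infect as soon as the cells attach and image at 24 to 36 hours if expression allows, plating in a small central drop to cut the searching. Try iso on a few stubby cells too, since they may still work, and picking only pretty ones could bias your results.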